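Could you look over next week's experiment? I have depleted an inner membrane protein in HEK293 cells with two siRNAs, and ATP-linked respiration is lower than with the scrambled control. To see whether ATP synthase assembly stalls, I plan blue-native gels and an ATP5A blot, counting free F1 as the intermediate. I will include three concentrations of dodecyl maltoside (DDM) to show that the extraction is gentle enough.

The change that matters most is to run high-resolution clear-native gels. Coomassie G-250 can generate free F1 from finished enzyme, producing the very band you intend to count. Your DDM series exposes every sample to that dye, so it leaves this possibility untested.

1. Use the series to choose one extraction ratio for all samples, starting within 1–2.5 g DDM per gram of protein.
2. Load cleared extracts with a tenth volume apiece of 50% glycerol and 0.1% Ponceau S, without any Coomassie.
3. Replace the cathode dye with 0.05% sodium deoxycholate plus 0.02% DDM. Run a 3–12% gel in the cold, retaining the front.
4. Express holoenzyme, at about 610 kDa, as a share of whole-lane ATP5A signal. This gives an approximate assembled fraction.

The scrambled control should be nearly free of F1, while cells lacking mitochondrial DNA will show where true subassemblies run. The dye affects only some samples, and the size of its effect is not established. Running one knockdown extract with and without it will indicate whether yours are susceptible.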